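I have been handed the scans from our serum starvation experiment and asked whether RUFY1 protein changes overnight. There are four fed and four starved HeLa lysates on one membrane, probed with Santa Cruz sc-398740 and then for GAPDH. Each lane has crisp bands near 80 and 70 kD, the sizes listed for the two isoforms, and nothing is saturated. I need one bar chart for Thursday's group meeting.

I should measure only the 80 kD band and label the chart "long-isoform RUFY1." With sc-398740 in HeLa, the 70 kD band survives RUFY1 knockdown, so it counts as non-specific despite its convincing size. Adding it in would inflate abundance and shrink any starvation effect.

I will keep it outside both my band and background boxes, divide the background-subtracted 80 kD signal by GAPDH, and scale to the fed mean. The evidence for this band assignment is limited, so I will also check our lot on a knockdown lysate.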